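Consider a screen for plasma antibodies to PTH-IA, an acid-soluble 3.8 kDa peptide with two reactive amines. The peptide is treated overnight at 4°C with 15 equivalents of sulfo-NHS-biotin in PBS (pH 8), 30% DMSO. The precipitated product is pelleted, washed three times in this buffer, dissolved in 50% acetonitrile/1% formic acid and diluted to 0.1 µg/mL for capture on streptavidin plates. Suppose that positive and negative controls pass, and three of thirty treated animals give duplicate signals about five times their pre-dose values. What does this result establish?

Your signal reports plasma material that binds the captured peptide preparation and brings the detection label with it. Without induced antibodies, each animal should stay near its pre-dose value, so a fivefold rise needs explaining.

The precipitation might suggest a failed reagent, but capping two amines with biotin can readily reduce solubility. Washing removes free biotin, acidic acetonitrile redissolves the peptide, and dilution to about 26 nM should leave little solvent. Your passing positive control shows that usable antigen reached the plate. Biotin could still hide epitopes near those amines, but that would cause missed responses and would not explain these positives.

Antibodies to streptavidin or biotin, or nonspecific binding to aggregated peptide, could also generate signal. However, these would usually be present before dosing, and would have to rise substantially in just these three animals. That is less likely than a response to the drug.

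You therefore have three of thirty animals (10%) screening positive, most likely with treatment-emergent anti-PTH-IA binding antibodies. Confirm specificity by competition with excess unlabelled peptide, then titrate. The result does not establish neutralisation or exclude weaker responses in the other twenty-seven.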